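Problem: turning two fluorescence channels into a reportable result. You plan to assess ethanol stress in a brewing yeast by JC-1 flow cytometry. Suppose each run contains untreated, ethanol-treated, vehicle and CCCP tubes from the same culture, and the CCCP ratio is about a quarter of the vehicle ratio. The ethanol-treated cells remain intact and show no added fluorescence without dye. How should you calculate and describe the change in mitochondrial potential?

Diagnosis: This is a routine calculation. The direction of a JC-1 shift is in doubt when a depolarizing control raises the ratio or leaves it flat, or when the control is omitted in an untested walled microbe. A wrong-way response can occur in one strain of the alga *Prototheca wickerhamii*, and its cause is unknown. Your CCCP tube falls clearly below vehicle in the same cells and run. With intact cells and no treatment fluorescence, the standard interpretation holds.

Procedure:

1. Gate out debris and clumps using scatter and pulse shape. Apply the same gates throughout, checking that they retain the stressed population.
2. Keep detector settings constant within the run, and apply the same compensation for green spillover into the red channel to every tube.
3. View red and green separately against the dye-free samples. Confirm that the signals are measurable and that neither detector is saturated.
4. Create a per-cell parameter equal to red intensity divided by green intensity. Record its median for each tube. If there are two distinct populations, also record the fraction in each.
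5. Calculate the relative ratio as the ethanol-treated median divided by the untreated median. Express CCCP relative to its own vehicle in the same way.
6. Repeat with independent cultures, keeping the vehicle and CCCP tubes in each run. Base error bars on cultures, since thousands of cells from one tube are still one biological replicate.
7. Plot the control beside the ethanol result so that readers can see the dye responding. Label the axis as relative red/green ratio, because it has not been calibrated in millivolts.

Resolution: No alternative probe or special loading protocol is needed. Report a relative ratio reproducibly below 1 as depolarization, and one reproducibly above 1 as hyperpolarization.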